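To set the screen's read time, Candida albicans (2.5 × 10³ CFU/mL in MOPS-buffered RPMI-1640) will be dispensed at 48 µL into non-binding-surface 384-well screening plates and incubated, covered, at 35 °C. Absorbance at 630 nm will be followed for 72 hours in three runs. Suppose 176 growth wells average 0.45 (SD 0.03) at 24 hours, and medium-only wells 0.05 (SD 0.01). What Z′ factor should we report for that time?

We should report Z′ = 0.70 at 24 hours. The factor is one minus three times the summed standard deviations divided by the difference between the means, which gives 1 − 3(0.03 + 0.01)/(0.45 − 0.05) = 1 − 0.12/0.40 = 0.70. This comfortably exceeds the usual screening threshold of 0.5. The lower three-SD limit for growth is 0.36 and the upper limit for medium alone is 0.08, leaving a clear gap of 0.28 absorbance units.

The non-binding surface could influence how Candida settles or clumps, but any effect on signal or scatter is already included in these measurements. Growth wells vary by only about 7%, and the screen will use the same plates and medium, so no correction is needed.

We will calculate Z′ in the same way for each run and time point, and choose the earliest convenient time that stays above 0.5 in all three runs. On these figures, 24 hours is a suitable read time.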